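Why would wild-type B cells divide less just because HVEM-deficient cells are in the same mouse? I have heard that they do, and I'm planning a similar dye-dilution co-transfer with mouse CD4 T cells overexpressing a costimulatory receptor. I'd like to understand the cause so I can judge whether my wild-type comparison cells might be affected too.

Most people treat the co-transferred wild-type cells as a constant, which assigns any change in them to the mutant. With HVEM-deficient B cells, the neighbors' slowdown can be most of the division gap. In chimeras, those neighbors can also show an affinity-improving mutation more often.

The cause is less certain than the effect. The mutants may take more of a limited supply of T cell help. Alternatively, they might hold helpers longer and leave others fewer contacts. Neither possibility tells you whether CD4 cells will behave similarly, but you can check without knowing the mechanism.

Give half your hosts overexpressing cells plus a wild-type reference, and half wild-type littermate cells plus that same reference, matching markers, ratio, dose and immunization. Measure each population's own highly divided fraction. Compare overexpressing with littermate cells, then compare the two reference populations, using confidence intervals across mice and blocking by experiment. That last comparison reveals whether your baseline moved, so include the control mix in your first run.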